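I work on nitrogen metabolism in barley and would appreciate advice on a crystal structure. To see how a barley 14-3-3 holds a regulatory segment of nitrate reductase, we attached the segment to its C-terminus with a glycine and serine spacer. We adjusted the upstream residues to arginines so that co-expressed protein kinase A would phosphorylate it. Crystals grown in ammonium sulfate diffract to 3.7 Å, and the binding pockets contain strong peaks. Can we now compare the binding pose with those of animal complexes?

First establish what is bound, because an animal template would build the resemblance into your answer. A spacer serine just before your arginines might also be phosphorylated and lie backwards in the groove. This rests on sparse evidence, so test it in your own maps.

List all tail serines and threonines with arginines two or three positions away in either direction. Inspect maps calculated without peptide, treating isolated peaks as possible sulfate.

Locate the conserved C-terminal tryptophans, including those in neighboring dimers. Divide each alpha carbon distance to the bound residue, in Å, by 3.5 to get the minimum number of positions required. This can exclude early sites only. Then follow the tether and count what it holds, which matters most. An unbroken path too short for the enzyme's serine indicates a spacer site.

Refine the feasible sites identically in both directions, groove by groove, comparing omit density and geometry. Map phosphates by mass spectrometry, and see whether a spacer without serine or threonine changes the density. Compare poses only where the assignment is clear, and otherwise report it as ambiguous.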